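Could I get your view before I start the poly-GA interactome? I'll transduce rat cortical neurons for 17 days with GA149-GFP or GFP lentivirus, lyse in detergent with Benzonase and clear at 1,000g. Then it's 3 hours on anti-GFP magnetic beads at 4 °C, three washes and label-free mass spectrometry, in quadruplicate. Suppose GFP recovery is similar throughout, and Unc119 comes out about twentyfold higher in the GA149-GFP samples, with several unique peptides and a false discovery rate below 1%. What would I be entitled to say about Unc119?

The first consideration is what survives clearing. At 1,000g, a compact inclusion one micrometre across sediments at roughly a centimetre per minute, whereas a 100 nm assembly moves a hundred times more slowly. Large inclusions may therefore be lost while soluble protein and small aggregates remain. Similar GFP recovery shows that ample bait reached the beads, so this limits which pool was sampled without undermining the enrichment.

Unequal capture or bead saturation would have to favour GA149-GFP about twentyfold to explain the result, which matched recovery excludes. Increased Unc119 expression could raise background binding, but it would need a similarly large, unlikely rise, readily checked in the input.

Three hours is long enough for proteins to bind after lysis, and an aggregate offers many binding sites, including those on other recruited proteins. This could contribute substantially, but the association would still depend on poly-GA.

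Unc119 can therefore be reported as confidently identified and about twentyfold enriched with GA149-GFP over GFP in rat cortical neuron lysates, making it a well-supported member of the poly-GA interactome. Direct binding, sequestration within inclusions in intact neurons and loss of Unc119 function remain separate claims, with co-staining the natural next step.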